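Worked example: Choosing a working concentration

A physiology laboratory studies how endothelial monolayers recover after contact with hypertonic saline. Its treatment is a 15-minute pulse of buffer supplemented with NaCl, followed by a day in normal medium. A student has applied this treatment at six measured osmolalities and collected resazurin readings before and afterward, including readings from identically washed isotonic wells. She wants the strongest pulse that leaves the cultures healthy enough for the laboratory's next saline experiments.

The standard analysis reads a threshold from one dose-response curve, and its weakness is that it cannot separate shrinkage from other effects of the solute. This matters when the threshold will serve as a volume limit in different solutions. Attached endothelium may tolerate NaCl better than sucrose at equal nominal osmolality, so a general limit should satisfy matched series of both. Published experience is mixed, and anyone needing such a limit should make that comparison in their own cultures.

Here, the solute tested is the solute to be used, under the same conditions. Nothing is being extrapolated, and the standard analysis is correct.

The student should compute the ratio of final to initial fluorescence for every well and divide by the mean control ratio. She then plots these yields against osmolality and selects the highest tested level before an appreciable fall, allowing for scatter among replicates. After confirming that level on a fresh culture, she can adopt it as the working saline pulse. No sugar series is needed.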